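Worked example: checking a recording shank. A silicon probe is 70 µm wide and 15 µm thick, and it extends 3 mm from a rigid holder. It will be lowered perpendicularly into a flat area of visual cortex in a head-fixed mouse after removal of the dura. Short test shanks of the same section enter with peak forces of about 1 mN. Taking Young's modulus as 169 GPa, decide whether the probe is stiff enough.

First decide whether the tip will stay put. On a curved, mobile, tough-sheathed target such as a ganglion, the tip can skate or the tissue can roll. That calls for the fixed-free length factor, K = 2, and about eight times the bending stiffness. Here the probe meets flat, stable cortex squarely, so the usual fixed-pinned factor, K = 0.7, is reasonable.

With I = wt³/12 = 1.97 × 10⁻²⁰ m⁴, the buckling load π²EI/(KL)² is about 7.4 mN. This is roughly seven times the entry force, and the probe can be used as it is.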